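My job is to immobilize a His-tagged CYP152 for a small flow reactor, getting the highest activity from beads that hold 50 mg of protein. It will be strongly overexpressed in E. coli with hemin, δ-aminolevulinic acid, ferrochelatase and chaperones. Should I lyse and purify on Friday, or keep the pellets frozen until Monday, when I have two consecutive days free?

With a fixed capacity, what matters is the fraction of molecules that work. A cofactor-dependent protein expressed this hard may be only partly equipped, and the incomplete copies take up space just as well.

On my beads, those would be CYP152 molecules without heme. They can make up 45–60% of a preparation despite everything in that culture. I don't know why, but Friday's quick route could waste half the support, and I'd probably blame immobilization for the weak reactor.

Monday leaves time to fill many of those sites before purification. I'll measure total protein in the clarified lysate, add 2 mg hemin per 100 mg, and incubate for 16 hours. The gain in holoenzyme outweighs overnight losses. On Tuesday I'll spin, run Ni-NTA and desalt, then check for about 75% occupancy and measure turnover before committing the beads.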